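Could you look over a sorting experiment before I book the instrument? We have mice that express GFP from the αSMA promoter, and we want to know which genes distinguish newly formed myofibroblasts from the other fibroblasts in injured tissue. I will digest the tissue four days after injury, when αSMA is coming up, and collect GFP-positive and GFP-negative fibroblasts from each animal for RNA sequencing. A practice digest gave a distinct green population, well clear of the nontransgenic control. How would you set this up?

First find out what is in your GFP-negative gate. A promoter-driven reporter can trail its protein by days while the gene is switching on. In the heart four days after infarction, expect αSMA-GFP to miss about four in five αSMA-positive cells, although most green cells are genuine. The missed cells join your comparator and shrink the expression differences, and tighter gates cannot find them. The evidence is limited to one line in the heart, with lag the likely cause, so test your own tissue.

1. Run a pilot on day 4. Exclude immune, endothelial and mural cells, and co-stain the fibroblasts for GFP and intracellular αSMA. Set thresholds with injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts, all handled identically.

2. Record s, the fraction of αSMA-positive cells showing GFP, v, the fraction of GFP-positive cells containing αSMA, and p, the αSMA-positive fraction of fibroblasts.

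3. Calculate contamination of the negative gate as c = p(1 − s) / (1 − ps/v). Do this even if s is high, because c rises with p.

4. Sort live on GFP if s and v exceed about 90% and c is below about 10%. These are working targets. Otherwise, move to a later day that passes the same pilot, accepting that the biology will differ. Day 10 is a good candidate in the heart.

5. If the pilot fails and day 4 is essential, sort on the protein. Apply a fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors present. Collect antibody-positive and antibody-negative fibroblasts, keeping green cells out of the negative tube. Test RNA quality first, and use extraction and library kits that tolerate fixation. If the cells must stay alive, report reporter-positive cells versus a mixed population.

6. Before sequencing, measure αSMA protein and Acta2 RNA in both fractions, especially the negative one. Rerunning GFP only checks the sorter.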